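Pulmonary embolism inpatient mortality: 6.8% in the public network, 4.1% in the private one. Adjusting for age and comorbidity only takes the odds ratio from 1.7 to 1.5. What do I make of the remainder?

My best bet is that much of the remainder reflects how sick patients are on arrival, which age and comorbidity barely capture. A difference in care is possible, but you haven't isolated it yet. I'd work through these in order:

1. Severity may differ. Private hospitals may detect and admit more small emboli, while public patients arrive later. Add shock, arrest and vital signs at presentation, and compare CT angiography rates. A gap concentrated in the first 48 hours points toward this explanation, provided both networks record early deaths alike.
2. Deaths may be counted elsewhere. Transfers, hospice discharges and shorter stays all lower inpatient mortality. Attribute transfers to the first hospital and use linked 30-day mortality if available. Ask whether either network bills emergency department deaths as outpatient visits, which would flatter it. If only one does, add them to its deaths and cases, or see whether the gap survives excluding all same-day stays in both.
3. Coding may differ. Fuller private coding makes those patients look sicker and flatters their adjusted results. Compare diagnoses per record, restrict to principal-diagnosis embolism, and model metastatic cancer separately.
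4. Care may differ. Compare time to anticoagulation, ICU access and reperfusion among high-risk patients.

Check the confidence interval with clustering by hospital, and plot the sites, since one or two could drive the result.

If the records lack severity data, review charts for a random sample of deaths and survivors in each network. Failing that, report an unexplained association with its E-value: an unmeasured confounder would need risk ratios of about 2.4 with both network and death to explain it fully.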